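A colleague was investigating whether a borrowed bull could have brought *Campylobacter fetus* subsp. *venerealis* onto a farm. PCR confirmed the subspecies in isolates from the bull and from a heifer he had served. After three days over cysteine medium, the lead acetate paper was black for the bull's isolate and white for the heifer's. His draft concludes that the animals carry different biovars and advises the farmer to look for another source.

The draft has not yet shown that the biovars differ. Something like one in five intermedius isolates leaves the paper white at three days, so both animals could carry the same strain. Incubate the heifer's culture through day five, by which time most slow producers turn the paper black. If it remains white, use the L-cysteine transporter PCR, reading 310 bp as venerealis and 714 bp as intermedius. Late blackening or the larger product would remove the apparent mismatch, though neither proves transmission. Meanwhile, the bull remains a possible source.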